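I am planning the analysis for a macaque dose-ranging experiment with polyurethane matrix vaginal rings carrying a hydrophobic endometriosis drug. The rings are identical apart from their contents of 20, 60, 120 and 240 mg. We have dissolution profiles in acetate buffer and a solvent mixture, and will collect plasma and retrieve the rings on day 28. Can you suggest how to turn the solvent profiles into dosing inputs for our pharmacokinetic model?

Those profiles need calibrating against the retrieved rings, because your four groups may not receive four different doses. A hydrophobic compound can saturate the small amount of vaginal fluid, after which added loading barely changes delivery. Solvent conceals this limit.

1. Plot the buffer profiles together in milligrams. Curves that merge flag a possible plateau.
2. Extract every retrieved ring and subtract what remains from its starting content. Matching losses at the upper strengths, with most drug left behind, support a plateau in the animals.
3. Model solvent release as P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)). P0 is the burst, A the fast pool and B the rest of the load. Include samples from the first eight hours.
4. Leaving those amounts alone, divide both rates by (1 + γ) to match mean day-28 loss. Do this independently for each strength, which matters most, since γ must climb with loading across a plateau.
5. Use the slowed rates as inputs, fitting plasma levels and individual losses jointly.

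The supporting evidence is from a single human product. Your species, polymer and drug need their own threshold, so check predictions against a withheld middle strength.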